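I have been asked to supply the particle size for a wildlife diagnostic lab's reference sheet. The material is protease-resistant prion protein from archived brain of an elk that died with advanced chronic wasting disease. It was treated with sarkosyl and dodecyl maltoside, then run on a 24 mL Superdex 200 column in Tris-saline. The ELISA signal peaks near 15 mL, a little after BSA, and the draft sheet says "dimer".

The sample contained detergent and the running buffer did not. Under those conditions, large rodent prions seem to cling to the resin until the sample's micelles come through and free them near BSA. That mechanism is inferred and labs report mixed results, so I have to test whether elk material behaves likewise.

The deciding measurement must avoid the column. I will put both the load and the peak on iodixanol velocity gradients, with monomer and size standards in parallel and detergent in one gradient. Matching sample density to the top layer will keep particles from piling up and reaggregating. Real dimers should barely enter.

Five further jobs will support that result.

1. I will assay fractions from before the void until well past the micelles, naming them only by volume.
2. I will inject a matched detergent blank and disregard any scattering mass it reproduces. Micelle concentration is (total detergent − critical micelle concentration) / aggregation number, and it can dwarf the particle concentration.
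3. I will repeat the run with both detergents in the buffer. Movement to about 9–13 mL would suggest adsorption and need not mean reassembly.
4. I will assay the peak before and after 300 kDa ultrafiltration. Heavy loss is only supporting evidence, since membranes bind protein too.
5. I will spin sample and standards without a gradient at several forces for a fixed time, finding where each top-to-bottom supernatant concentration ratio reaches 0.5. Extrapolating the standards' fit of log mass against log force gives a rough mass, probably low because of elongation and bound lipid.

Protease-resistant particles from advanced disease are mostly hundreds of kilodaltons to megadaltons, depending on the lab, whereas early-infection or freshly amplified material can be mostly small oligomers. For now, the sheet will say "size undetermined". If sedimentation contradicts the column, I will enter its bound, with source, stage and standards.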